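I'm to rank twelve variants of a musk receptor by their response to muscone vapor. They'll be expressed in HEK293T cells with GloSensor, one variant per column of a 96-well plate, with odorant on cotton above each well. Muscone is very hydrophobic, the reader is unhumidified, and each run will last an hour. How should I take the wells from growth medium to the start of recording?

One choice here controls two things at once: the depth of liquid sets both how easily the stimulus gets in and what conditions the cells work under. With any living instrument, tuning such a setting for access alone risks degrading the instrument itself.

My instinct would be to leave barely a film, since muscone dislikes water. But that film would also be the cells' whole supply of water and reporter substrate. Weak variants could vanish into the background, and uneven aspiration between columns could hand me a ranking of my own pipetting.

I couldn't deduce the net effect, but it is known for this assay. Less medium means less signal, with 20 µL yielding around a third of the peak at 50 µL, and hydrophobic musks are no exception. The cause is probably drying, osmotic stress or lost substrate.

So I'll load for two hours at 37 °C in CO2-independent medium containing 4% GloSensor reagent. I'll remove the growth medium completely first and pipette in a measured 50 µL, so that nothing depends on aspirating by eye. The 7 mm cotton balls go above the liquid, followed by 20 minutes in the reader and 150 µL of odorant. All twelve columns and their controls stay at 50 µL.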